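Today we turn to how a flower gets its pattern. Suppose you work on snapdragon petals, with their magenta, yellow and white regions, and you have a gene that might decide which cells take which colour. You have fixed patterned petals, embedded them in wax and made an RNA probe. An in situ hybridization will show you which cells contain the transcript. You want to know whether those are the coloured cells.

At what point does the tissue lose its colour? Most of you will say the ethanol series, because these are soluble pigments. But in snapdragon the pattern can come right through into the wax. It goes when you dewax and carry on with the protocol. Guess too early, and you wash away your best reference without ever looking at it. You are then left comparing a thin, shrunken slice with a picture of a curved petal.

So photograph your sections while the wax is still on them.

Here is how the work runs. Take fresh pictures as insurance when you can, though blocks without them are still worth cutting. Skip the eosin when embedding, because pink dye can hide pigment. Section across the boundary, mount, dry, and look under ordinary brightfield with no stain. Is the colour in the right layer? Are white areas clear? Does the next section look the same?

Now hold exposure and white balance steady, and give every section a wide shot and boundary close-ups. Write down where it lies and which way it faces. Look through those pictures before any slide touches solvent, since you get no second attempt.

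Then dewax, hybridize, develop and shoot the same fields. Run a sense probe so that you don't call leftover pigment a signal. Match the images by veins and odd cells, never by the borders under test. Draw each border without seeing the other, and count epidermal cells between them in several flowers. Keep some landmarks out of the matching, because their misfit tells you how small a gap you can resolve. Even a real gap may mean that the RNA has gone while its pigment lingers.

How much pigment stays, and how exactly, has not been measured. Try a section with your own species, stage and processing, and consult fresh tissue before making claims about a few cells. If you see a smear or nothing, work from fresh photographs with traceable landmarks.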